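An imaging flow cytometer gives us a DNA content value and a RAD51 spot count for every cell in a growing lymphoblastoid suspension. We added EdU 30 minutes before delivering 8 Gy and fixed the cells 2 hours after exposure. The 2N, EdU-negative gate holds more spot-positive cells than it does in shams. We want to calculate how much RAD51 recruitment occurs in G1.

Run parallel sham and irradiated suspensions with mitosis blocked by nocodazole from 1 hour before exposure until fixation. The reason follows from what enters the gate. A damaged G2/M cell that divides contributes two 2N, EdU-negative daughters, so:

Irradiated − sham = G1 response + inherited damage.

Blocking division removes the last term. Use the lowest concentration that accumulates mitoses without anaphases or telophases in shams, exclude mitotic and 4N cells, and confirm that S/G2 cells still form foci. Then subtract again. A surviving excess supports G1 recruitment, while one that vanishes was probably inherited.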